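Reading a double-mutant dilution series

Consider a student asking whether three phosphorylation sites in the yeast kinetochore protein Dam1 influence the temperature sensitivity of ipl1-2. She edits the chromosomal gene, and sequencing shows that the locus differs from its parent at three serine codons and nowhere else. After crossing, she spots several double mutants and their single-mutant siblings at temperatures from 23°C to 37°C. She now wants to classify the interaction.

Such plates arise when meiosis sorts two alleles among siblings, whose growth reflects everything those alleles encode. If one encodes an epitope tag as well as substitutions, the combination can reverse the interaction, and the allele should be rebuilt untagged before crossing.

Here the three codons are the only changes, so the student can score her plates directly. At each temperature, she compares the last dilution showing growth. Doubles that consistently outgrow ipl1-2 indicate suppression, while doubles growing worse than the two single mutants together predict indicate enhancement.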